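Peptide trimming is meant to find a short fragment that still stimulates T cells. Cutting to within two residues of the core that binds the presenting MHC molecule can nevertheless weaken the response, possibly because more distant residues stabilise binding.

Beads coated with malaria coat protein are another convenient reduction. They need far more antibody than live parasites do before white cells engulf them, possibly because the native surface clusters receptors better. Both methods preserve the target, discard its setting and underestimate activity.

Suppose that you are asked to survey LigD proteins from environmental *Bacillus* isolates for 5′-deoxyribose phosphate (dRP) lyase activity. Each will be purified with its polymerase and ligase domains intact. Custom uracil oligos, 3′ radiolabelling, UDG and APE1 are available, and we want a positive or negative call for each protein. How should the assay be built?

Testing one activity alone risks removing the neighbours that position its target. The dRP is our peptide core or coat protein, and the DNA beside it is the setting. UDG and APE1 leave a one-nucleotide hole there, so a mixture that prevents synthesis could yield false negatives.

*B. subtilis* LigD, unlike Pol β, needs that gap filled before release is detectable, despite its metal-independent lyase chemistry. Other LigDs may differ. The beads call for a change of dose, but here the comparison must be between substrates.

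1. Assay UDG/APE1-cut DNA with 0.6 mM MnCl₂ and no excess EDTA. Compare no nucleotide with 10 µM templated dNTP or NTP.
2. Build a fully paired nick whose downstream strand carries an extra, unpaired 5′-phosphorylated deoxyuridine. Treat with UDG alone and assay without nucleotides.
3. Start with 60 nM enzyme and 0.5–1 nM DNA for 30 minutes at 30°C, then add fresh NaBH₄ to 100 mM on ice.
4. Count adenylated and ligated products as released, correct against no-enzyme lanes, and record a negative only if both substrates fail.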